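Automated pollen scoring is meant to tell a breeder what fraction of grains are alive. It divides stained grains by all grains. Unfortunately, small stained blobs, probably cytoplasm that has leaked out, can join the numerator and flatter the variety.

Brightfield biofilm imaging has a related weakness. It adds up dark objects, and after viral attack even bacteria with no biofilm matrix can gather into dark masses, so a defective mutant looks competent. Neither method examines what its objects consist of.

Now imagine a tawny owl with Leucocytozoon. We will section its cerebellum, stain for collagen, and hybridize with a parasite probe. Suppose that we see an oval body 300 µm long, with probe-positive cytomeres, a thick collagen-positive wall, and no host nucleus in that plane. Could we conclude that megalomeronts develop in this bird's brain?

We have an enclosure with something inside, and enclosures have more than one origin, so naming them on sight overcalls whichever we expected. In place of the grain or biofilm we have a megalomeront. In place of the blob or mass, we have ordinary meronts jammed into a blood vessel. The probe labels both, and collagen occurs in both walls. We might announce the wrong stage and miss an obstruction.

Size filters help in those other assays, but here the impostor is just as big. We need evidence that the wall is or isn't vascular. Stain the neighbouring section for smooth muscle actin, and look for an inner cell lining, red cells and branching. Demand agreement, because capsules can contain actin and ruptured megalomeronts can admit blood. If the signs agree, call it an intravascular meront cluster. Say megalomeront only if further levels show one host cell with its enormous nucleus.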